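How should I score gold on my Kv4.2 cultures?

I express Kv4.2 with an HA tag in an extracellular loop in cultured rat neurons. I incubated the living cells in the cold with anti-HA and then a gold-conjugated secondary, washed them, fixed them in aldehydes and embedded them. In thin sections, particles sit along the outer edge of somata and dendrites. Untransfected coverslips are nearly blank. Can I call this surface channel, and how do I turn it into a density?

Images like yours arise when antibodies in the medium bind whatever an intact cell exposes. Neither IgG nor a gold conjugate crosses a healthy plasma membrane, and the cold largely stops endocytosis. Fixation then holds the bound particles in place, leaving a line of gold just outside the cell.

There is a setting where an extracellular immunogen gives the wrong expectation. In aldehyde-fixed rodent brain, the Kv4.2 monoclonal K57/1 specifically labels the cytoplasmic side, even though it was raised against an outer loop. That observation is narrow and unexplained, but it is a reason to establish the side when antibodies meet tissue that has already been fixed and opened up.

Your cells were alive during both antibody incubations, and you washed them before fixing. Binding was over before processing could alter anything, and only the outside was accessible. So yes, read it as surface labeling and quantify it normally.

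1. Photograph cells by a systematic random scheme, so that you do not favor heavily labeled ones.
2. Exclude cells with torn membranes or washed-out cytoplasm.
3. Trace stretches where the membrane is sharply cross-sectioned, and record their lengths.
4. Count particles in a fixed band outside the membrane. About 30 nm is a reasonable starting width for a primary plus a gold secondary.
5. Divide counts by membrane length, treating somata and dendrites separately.
6. Subtract the density measured in the same way on untransfected cells.
7. Summarize by independent culture, since many profiles from one coverslip are not independent replicates.

Report particles per micrometer as a relative measure of tagged channel at the surface, because not every channel will carry gold. In your figure, you can draw both the tag and the particles outside the cell.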